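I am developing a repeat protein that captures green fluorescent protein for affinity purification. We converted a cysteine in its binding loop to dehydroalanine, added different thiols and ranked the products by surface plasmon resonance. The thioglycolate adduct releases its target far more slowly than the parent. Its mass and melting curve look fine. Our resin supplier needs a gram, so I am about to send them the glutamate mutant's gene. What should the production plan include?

Your sensorgrams come from a mixture created when thioglycolate added to a planar residue and the alpha carbon was protonated from either face. Both D and L proteins reached the instrument. The slow release might belong to the D form, or to a loop reshaped during modification, and an expressed glutamate mutant need not reproduce either. Neither mass nor melting behavior settles this.

Ask the supplier to quote for the cysteine precursor plus modification, and treat that as your default route.

Before placing the order, make a little glutamate mutant and put half through the same reactions. Measure both halves, the parent and the adduct in one session, using identical concentrations and the same target surface. The treated half tests for an effect of processing alone. Approve the gene only if the untreated mutant matches the adduct's concentration response and binding kinetics.

Little is known about how often these replacements fail, so yours may pass. If it fails, keep the chemistry, time it by LC-MS and remeasure dissociation for each lot, because the epimer proportions could change unnoticed.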